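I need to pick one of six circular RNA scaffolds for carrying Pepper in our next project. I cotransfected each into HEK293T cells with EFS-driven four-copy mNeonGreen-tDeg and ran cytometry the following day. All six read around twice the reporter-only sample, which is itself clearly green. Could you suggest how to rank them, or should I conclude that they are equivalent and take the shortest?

Hold off on ranking them. Your green control suggests that EFS makes reporter faster than cells degrade it, and this background can hide scaffold differences. Reclone under UbC and miniCMV, and test both with and without one scaffold at matched RNA expression and timing. Divide mean fluorescence with Pepper by that without, stating any autofluorescence subtraction. Keep the highest ratio with a nearly dark control and usable signal. UbC will probably win at around tenfold, although evidence is limited and your comparison should decide. Then rank all six using that reporter.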